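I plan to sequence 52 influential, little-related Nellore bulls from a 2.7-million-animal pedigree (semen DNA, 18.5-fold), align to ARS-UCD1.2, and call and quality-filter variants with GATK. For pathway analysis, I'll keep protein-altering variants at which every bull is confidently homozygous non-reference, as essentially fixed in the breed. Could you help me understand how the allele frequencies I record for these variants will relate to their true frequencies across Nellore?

I notice first that every retained variant will be recorded at 100%, because that is the selection rule. The true frequency can only be equal or lower, so the question is how much lower.

Treating the bulls as roughly 104 independent chromosomes, I get a chance of passing of about 35% for an allele at 99%, 4% at 97%, 0.5% at 95% and two in 100,000 at 90%. Truly fixed sites pass whenever they are well called, and should be plentiful because ARS-UCD1.2 is a taurine Hereford reference and Nellore is indicine.

Could influential bulls misrepresent the breed? Shared ancestry reduces the effective sample somewhat, and they may miss rare lineages, but they are little related and have supplied much of the breed's gene pool. Could heterozygotes be miscalled? At 18.5-fold coverage with confident genotypes, missing one allele is rare outside poorly mapping regions.

So I expect your recorded frequencies to be slight overestimates on average. Most variants will be truly fixed or above about 99%, a minority will lie around 97–99%, and very few will fall below 95%. Calling them essentially fixed is fair, though it does not mean that all 2.7 million animals are homozygous or that the alleles are unique to Nellore.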